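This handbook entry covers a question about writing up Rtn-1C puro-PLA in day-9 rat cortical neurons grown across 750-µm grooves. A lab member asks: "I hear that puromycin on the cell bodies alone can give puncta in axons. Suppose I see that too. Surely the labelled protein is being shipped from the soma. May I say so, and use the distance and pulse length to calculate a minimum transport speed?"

1. Report the puncta as crossover. A 15-minute somatic pulse does label these axons above emetine background.
2. Do not claim transport or calculate a speed. Shipment is unproven, because free puromycin might instead reach axonal ribosomes.
3. To test local synthesis, give only axons 1.8 µM puromycin for 15 minutes and fix immediately. This works under either explanation.
4. Image both compartments, here and in somatically pulsed sisters, to measure crossover each way.
5. Claim local synthesis when axon-only signal exceeds the emetine control (40 nM on axons, 90 minutes beforehand) and cell bodies stay virtually unlabelled.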